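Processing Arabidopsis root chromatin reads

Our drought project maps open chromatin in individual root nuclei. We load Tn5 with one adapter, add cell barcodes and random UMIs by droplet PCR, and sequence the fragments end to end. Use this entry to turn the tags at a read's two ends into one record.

1. Reverse-complement one tag and expect most UMI pairs to agree. Chance predicts almost none, but strands probably loop back through their complementary adapters and copy their own tags.
2. Allow an edit distance that within-cell shuffled pairs rarely meet, because sequencing errors disguise true copies.
3. Keep matches and build a consensus tag, because these are ordinary products. Keep differing UMIs unmerged, because they come from separate primers.
4. Record your matched fraction. The guide value of about 80% comes from mammalian cells on one platform, so ours may differ.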